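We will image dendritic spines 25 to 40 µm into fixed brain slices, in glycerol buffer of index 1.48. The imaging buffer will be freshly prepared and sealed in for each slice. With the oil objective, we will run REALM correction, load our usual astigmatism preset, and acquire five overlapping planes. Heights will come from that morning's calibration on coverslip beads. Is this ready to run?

Ageing buffer is a common reason for poor localization data, but fresh, sealed preparations deal with that. What holds the protocol back is its assumption that a corrected microscope responds at depth as it does at the glass. Adaptive correction covers a limited set of modes. The rest grow with the thickness traversed, and can blunt any measurement that relies on the shape of a spot.

An index of 1.48 still differs enough from oil for higher-order spherical aberration to matter here. The preset will give less ellipticity than it gave on the beads, so spine heads will look squashed, and necks may fail to connect across planes. Make these changes first, so that deeper planes receive more astigmatism.

1. Keep the bead curve as the target for every depth.
2. Model the point spread function between 25 and 40 µm, removing only the modes that REALM corrects on your mirror.
3. Find the amplitude at each depth whose fitted spots best follow the target curve.
4. Replace the preset with these values, applied after correction.
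5. Before the long acquisition, check that spots elongate in perpendicular directions above and below focus, and that z follows stage steps scaled for focal shift.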